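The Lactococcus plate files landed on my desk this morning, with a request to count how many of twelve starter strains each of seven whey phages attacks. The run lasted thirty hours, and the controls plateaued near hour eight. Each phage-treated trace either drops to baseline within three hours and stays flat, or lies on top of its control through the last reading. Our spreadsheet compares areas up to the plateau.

The traces that survive the first three hours never leave their controls, even by hour thirty. Ending the area at the plateau undercounts hosts when cultures grow normally and collapse later, and in that case I would integrate over a whole day. None of these does so, and a wider window would give me the same hits. I will use the spreadsheet as it stands, calculate one minus the treated-to-control area ratio through the plateau, and count for each phage the strains whose reduction clearly exceeds control noise.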